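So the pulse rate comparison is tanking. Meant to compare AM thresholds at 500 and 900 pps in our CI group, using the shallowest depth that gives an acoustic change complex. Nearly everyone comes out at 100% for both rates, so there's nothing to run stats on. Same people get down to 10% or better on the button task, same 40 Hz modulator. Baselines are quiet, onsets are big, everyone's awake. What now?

In implant users, the change complex often vanishes below full depth even when modulation is encoded. Test the modulated segments for the 40 Hz steady state response instead (Hotelling's T²), which tends to persist.

Artifact mimics it, so use the opposite mastoid against Cz and interpolate across pulses before filtering. Your 500 pps recordings may suffice, but 900 probably needs very fast sampling, around 260 kHz, to keep artifacts short. Record 34, 37, 40 and 43 Hz at full depth for each person and rate. Phase lag slope (degrees/Hz) divided by 360 should give 0.03 to 0.05 seconds. Near zero means artifact.

Pilot two good performers at 0, 10, 25, 50, 75 and 100%, with about 200 sweeps each, two seconds unmodulated then two modulated. The shallowest significant depth is only an upper bound on encoding threshold.

Check that epochs lock to modulation onset and both tasks define depth identically. Meanwhile, compare your existing amplitudes at 100% between rates, and use the button task for thresholds, balanced and roved against loudness cues.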